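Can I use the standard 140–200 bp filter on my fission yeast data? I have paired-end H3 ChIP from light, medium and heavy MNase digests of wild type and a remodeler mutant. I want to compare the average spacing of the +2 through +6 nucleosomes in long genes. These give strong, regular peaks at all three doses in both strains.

Yes, keep the filter. It misleads when you are looking for fragile particles, typically at promoters, which even light digestion cuts below 140 bp. Those require a separately normalized short-fragment profile from the lightest digest. Your nucleosomes persist through heavy digestion, so they are stable and the usual window captures them.

Take the midpoints of the 140–200 bp fragments, align genes on their +1 nucleosome, and regress peak position on nucleosome number from +2 to +6. The slope is the spacing. Compare strains at similar extents of digestion.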